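A binding specialist naturally assumes that excess unlabelled antibody fragment displaces its labelled twin only from receptors. But when that twin carries a cell-penetrating peptide, binding can also fall on cells nominally lacking the receptor, possibly through competition for nonspecific contacts.

Similarly, the calcium channel blocker nifedipine can itself raise calcium in some fibroblasts, possibly through a calcium-sensing receptor. A continuing rise can then disguise channel block. Each treatment moves the signal by a route besides the intended one.

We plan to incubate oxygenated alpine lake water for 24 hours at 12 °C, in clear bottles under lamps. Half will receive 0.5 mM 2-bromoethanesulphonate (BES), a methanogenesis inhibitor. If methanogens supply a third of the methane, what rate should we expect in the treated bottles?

This prediction also rests on one blocker having one action, yet every process it disturbs enters the difference.

| System | Target | Second effect | Target appears |
|---|---|---|---|
| Binding | Receptor | Background falls | Larger |
| Calcium | Channel | Calcium keeps rising | Smaller |
| Lake | Methanogens | Other production rises | Smaller or absent |

Do not count on two-thirds of the control rate. BES can stimulate methane production in such water, sometimes many-fold with no detectable methanogen activity, possibly through photosynthetic bacteria. The rate could fall, rise or stay level even with complete inhibition. Compare triplicate time courses using two-sided tests, and assess methanogens independently through transcripts of their marker gene, mcrA, in unamended bottles at the start and end.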